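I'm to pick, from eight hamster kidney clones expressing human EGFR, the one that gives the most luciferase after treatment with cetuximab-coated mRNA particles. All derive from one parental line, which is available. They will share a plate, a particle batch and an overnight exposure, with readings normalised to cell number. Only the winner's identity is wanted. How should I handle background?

Using the parent as a blank treats an old stock as inert, and such stocks can bring activities of their own. I think of the worm ceh-17 mutant, whose stock background conceals its sleep deficit. Here, parental cells may admit a few particles, probably through hamster EGFR, so subtraction could remove some real receptor-mediated delivery. To call that signal nonspecific, I'd need cetuximab blocking in both parent and clones.

But to change my choice, the error would have to reorder the clones, and taking one number from all eight can't do that. I'll subtract the parental reading as usual, average the replicate wells and keep the brightest clone.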